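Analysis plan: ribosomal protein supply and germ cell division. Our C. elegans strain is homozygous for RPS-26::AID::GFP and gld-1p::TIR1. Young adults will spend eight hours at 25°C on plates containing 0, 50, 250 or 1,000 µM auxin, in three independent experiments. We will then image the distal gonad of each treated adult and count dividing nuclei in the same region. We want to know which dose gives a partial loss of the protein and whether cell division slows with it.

A hasty report would reject this strain because gld-1p has a reputation for failing with ribosomal proteins, and would confuse two different measurements. That problem arises when mothers are treated to lower the protein in their hatchlings. There, gld-1p can leave levels unchanged even at 1 mM auxin, possibly because synthesis late in oogenesis replaces the loss, and sun-1p is the better choice.

Our measurements come from the distal gonad of the treated adult, where gld-1p is active. Nothing has to persist through oogenesis or embryogenesis, so we will keep the strain and run an ordinary dose series.

1. Outline the same distal region in each animal, using fixed imaging settings.
2. Subtract background and divide fluorescence by the outlined area.
3. Normalize to untreated adults of the same strain from that experiment, since the tag can have effects of its own.
4. Select the lowest dose that gives a reproducible partial loss.
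5. Compare division counts across doses, with experiment as a blocking factor.

The gonad images will show directly whether depletion occurred.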